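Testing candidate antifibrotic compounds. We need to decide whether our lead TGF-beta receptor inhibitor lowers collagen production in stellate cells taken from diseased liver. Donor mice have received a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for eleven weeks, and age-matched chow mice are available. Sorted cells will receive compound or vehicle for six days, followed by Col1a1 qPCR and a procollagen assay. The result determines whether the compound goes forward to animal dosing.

1. Put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) into the digestion, wash, gradient, sorting and staining buffers. These livers probably harbor gut bacteria, so sterile handling alone can leave you with contaminated plates and meaningless collagen values.
2. Pilot one donor beside a chow mouse and a buffer-only well. Inspect daily. Bacteria in only the donor culture point to the liver, which you can examine by 16S qPCR.
3. Perfuse with antibiotic-free EGTA, then with 50 mL of 375 U/mL collagenase I and 2 U/mL dispase at 6 mL/min. Mince and incubate for 25 minutes at 37°C. Fibrotic tissue needs about twice the usual enzyme.
4. Spin at 600 g for 15 minutes and remove floating fat. Wash in PBS, since Gey's solution can lose cells, then run the Nycodenz gradient.
5. Separate blue-only cells (405 nm excitation) from those also fluorescing green (488 nm), setting the boundary with chow cells. The green cells appear to be hypertrophied stellate cells that are droplet-rich despite fibrosis, and a variable mixture could blur the drug response.
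6. Sort through a 100 µm nozzle at 25 psi, viewing 561 nm side scatter on a linear scale. Favor medium scatter and check trial gates microscopically for distinct droplets. These cells break easily, and opaque, diffusely bright ones are probably damaged.
7. Finish that day and count by hand, because sorter events overstate yield. Budget for roughly a quarter of a million cells per liver, about a fifth of them dead.
8. Co-stain for desmin, CD45 and F4/80, avoiding green dyes. Low Lrat and high CD68 and Mmp12 in this population also fit macrophages, so purity needs checking.
9. Keep antibiotics in the medium, as sterility is not assured. Their effects over a week are untested, so match exposure across compound, vehicle and chow wells before comparing collagen within each donor.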